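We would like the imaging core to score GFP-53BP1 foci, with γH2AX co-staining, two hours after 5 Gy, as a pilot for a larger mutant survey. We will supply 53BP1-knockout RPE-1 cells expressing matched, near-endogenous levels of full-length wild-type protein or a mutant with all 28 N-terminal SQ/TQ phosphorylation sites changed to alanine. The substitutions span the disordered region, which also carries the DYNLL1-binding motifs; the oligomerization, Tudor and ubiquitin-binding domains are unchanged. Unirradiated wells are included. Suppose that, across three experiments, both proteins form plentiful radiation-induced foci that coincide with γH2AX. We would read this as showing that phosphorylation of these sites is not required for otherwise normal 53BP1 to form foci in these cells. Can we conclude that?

The claim is that these sites need not be phosphorylated for foci to form, so I need to ask whether the mutant could give convincing foci even if that were false.

Scoring a tagged mutant's foci only reports on that mutant if it gets there unaided by the normal protein. 53BP1 oligomerizes, so endogenous protein could carry a defective partner along. These cells are knockouts, which removes that route. Overexpression could also drive weak binding or condensation, but levels are matched and near-endogenous. Could the spots be aggregates caused by 28 substitutions in a disordered region? Aggregates would not be expected to appear on irradiation and coincide with γH2AX, and the unirradiated wells show the baseline.

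DYNLL1 needs more thought. Its binding motifs lie in the mutated region, and such motifs often contain a TQ, so I can't assume binding is untouched. It also provides a second means of assembling 53BP1, alongside the oligomerization domain. If the substitutions weaken that binding and foci still form, the sites are still dispensable. If binding survives and helps recruitment, that is part of how normal 53BP1 works. Either route might mask a dependence that would emerge in a protein lacking the other, but the claim is expressly about otherwise normal 53BP1. The oligomerization domain is intact, as are the Tudor and ubiquitin-binding domains that read damaged chromatin.

Might alanine itself bypass a requirement? It cannot be phosphorylated and supplies no negative charge, so it is a reasonable stand-in for the unmodified residue. A bypass would need the substitutions to create a new damage-specific targeting activity, whereas the retained domains already account for the localization. Phosphorylation elsewhere on the protein remains possible, but the conclusion names only these sites.

One time point after 5 Gy could miss slower recruitment or a modest reduction, and foci say nothing about whether RIF1 or PTIP is recruited or repair proceeds normally. Those would be problems for a claim of normal kinetics or function. Plentiful foci in three experiments are enough for a claim that foci can form.

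I would run the pilot as planned and, given that result, conclude that phosphorylation of these 28 sites is not required for otherwise normal 53BP1 to form foci in these cells.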